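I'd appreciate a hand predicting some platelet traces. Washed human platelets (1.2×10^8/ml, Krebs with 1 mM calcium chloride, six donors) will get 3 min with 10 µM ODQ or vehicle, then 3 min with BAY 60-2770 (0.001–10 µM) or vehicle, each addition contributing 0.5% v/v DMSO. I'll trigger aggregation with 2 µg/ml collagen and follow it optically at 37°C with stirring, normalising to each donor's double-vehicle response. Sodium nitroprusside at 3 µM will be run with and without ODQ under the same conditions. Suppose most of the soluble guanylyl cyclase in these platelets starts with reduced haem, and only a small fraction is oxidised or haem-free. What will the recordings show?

Nitroprusside supplies NO, which stimulates soluble guanylyl cyclase only when its haem is reduced. BAY 60-2770 instead activates the oxidised or haem-free enzyme. ODQ oxidises the haem, so it removes the target for NO while enlarging the pool available to BAY 60-2770. With either activator, the resulting cGMP inhibits aggregation.

The final 1% DMSO could dampen the collagen response somewhat. However, every cuvette receives the same amount, including the double-vehicle reference, so it cannot account for differences between treatments. It would spoil the comparison only if it left little aggregation to inhibit, which is unlikely at this collagen dose.

Your double-vehicle traces should show a short lag and shape change, followed by a strong rise in light transmission, defining 100%. ODQ alone should look much the same.

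BAY 60-2770 alone should do little at the lowest concentrations, then progressively slow and reduce aggregation towards the micromolar range. Even a small susceptible enzyme pool can supply enough cGMP to inhibit platelets. With ODQ, inhibition should be markedly stronger at submaximal concentrations, shifting the curve to the left, with traces at the top doses nearly flat. The exact size of the shift will have to come from your data.

Nitroprusside at 3 µM should strongly inhibit aggregation, and ODQ should restore the response largely to control. You should thus see ODQ reverse inhibition by nitroprusside while enhancing inhibition by BAY 60-2770.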